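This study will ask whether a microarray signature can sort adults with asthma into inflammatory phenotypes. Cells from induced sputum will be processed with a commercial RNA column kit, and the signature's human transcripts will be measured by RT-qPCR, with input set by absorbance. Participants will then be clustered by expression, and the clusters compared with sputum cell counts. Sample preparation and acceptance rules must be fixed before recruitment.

Rationale. In stable COPD sputum, standard RNA extraction leaves bacterial DNA even after a genomic DNA eliminator column, probably because some bacteria resist lysis. That DNA raises absorbance and is invisible to human-specific controls. Asthma sputum may behave similarly, leaving some reactions short of human template and distorting the clusters.

Choice of preparation. Small ceramic beads combined with RNeasy Plus Mini make the DNA in stable COPD samples undetectable by endpoint PCR. We will adopt this inexpensive combination and check clearance in our own material. We will not use 3 mm glass beads, TRIzol, Direct-zol or NucleoSpin TriPep, each of which leaves DNA. Repeated DNase is also rejected as a default, because it can remove a third to half of the nucleic acid and gives higher Ct values, most noticeably for long amplicons.

Extraction. Processed cells will be divided into aliquots of one million and given the kit's recommended volume of lysis buffer. Each will be vortexed for 5 minutes with mixed 0.5 and 1.0 mm ceramic beads, then centrifuged at 12,000 × g for 1 minute. The supernatant will pass through the kit's eliminator column, and RNA will be purified from the flow-through without DNase.

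Verification. The polymerase will first be screened without template, as some commercial enzymes contain bacterial DNA. Every extract will then undergo PCR with universal bacterial primers and no reverse transcription. A run will be valid when the extraction blank is negative and an RNA aliquot spiked with bacterial DNA is positive.

Analysis. The procedure does not selectively remove bacterial RNA, so transcripts will be normalised to validated human reference genes before clustering and comparison with cell counts. Extracts with a persistent band in a valid run will receive DNase, be retested and be flagged for a sensitivity analysis. Only extracts that test negative will be used to assign phenotypes.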